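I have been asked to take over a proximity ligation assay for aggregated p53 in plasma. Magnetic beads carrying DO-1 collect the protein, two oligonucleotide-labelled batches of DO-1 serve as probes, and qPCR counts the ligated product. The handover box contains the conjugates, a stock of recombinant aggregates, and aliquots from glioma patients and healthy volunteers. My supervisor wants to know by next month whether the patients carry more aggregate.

What does a ligation actually tell me? It says that several DO-1 sites were close together. An ordinary p53 tetramer has four, enough for the bead and both probes. I could therefore get early amplification from healthy plasma and lose any disease difference beneath it.

I need the readout to depend on misfolding. I will leave DO-1 on the beads, since it binds regardless of conformation, and make a second probe set from PAb240, whose site is hidden in folded p53.

Ranking the sets on the recombinant stock is tempting, but it says nothing about background from native protein and could well reward DO-1. Instead I will run both on at least ten patients and ten volunteers whose blood was handled identically. I will adopt the set that resolves the groups with volunteers near the no-protein blank, even if it amplifies later.

The support for this antibody choice comes from digital immunoassays, so my pilot must show whether it transfers to ligation. I will also image the captured material before calling it aggregate.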